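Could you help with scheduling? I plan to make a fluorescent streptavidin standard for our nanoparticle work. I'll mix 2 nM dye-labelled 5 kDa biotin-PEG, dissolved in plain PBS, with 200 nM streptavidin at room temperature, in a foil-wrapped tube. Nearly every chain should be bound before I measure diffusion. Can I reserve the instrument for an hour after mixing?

Competition from stray biotin is the usual concern, but plain PBS contains none.

You are also relying on a small site at the end of a long polymer, and binding slows when surrounding material shuts a site in. That takes close neighbours. On particles densely coated with equally long PEG, biotin is probably buried, and association can drop to about 10²–10³ M⁻¹s⁻¹, leaving most particles empty at an excess like yours.

Your chains are free in dilute solution, so there is no brush to bury them. Ordinary solution kinetics apply. Even allowing a rate constant of only 10⁶ M⁻¹s⁻¹, 200 nM protein gives a half-time of under four seconds. Mix as planned and reserve the slot, since an hour is ample.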